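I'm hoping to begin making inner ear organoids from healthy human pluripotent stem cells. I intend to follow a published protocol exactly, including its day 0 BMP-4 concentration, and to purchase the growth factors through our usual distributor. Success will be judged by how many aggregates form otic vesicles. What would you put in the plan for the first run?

Your BMP-4 will probably come from a different lot than the authors'. Doses transfer among healthy lines, yet reportedly vary up to sixteenfold between lots or suppliers. Test zero and doublings from 0.625 to 20 ng/mL. On day 3, look for an outer epithelium about 36 µm thick, remembering that extra BMP-4 thins it. That guide is for 3,500-cell aggregates in the E6-based protocol, and results are uneven across labs. Keep every group to day 21, stain for CDH1, TFAP2A and SOX10, and choose the dose at which the most aggregates form otic vesicles.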